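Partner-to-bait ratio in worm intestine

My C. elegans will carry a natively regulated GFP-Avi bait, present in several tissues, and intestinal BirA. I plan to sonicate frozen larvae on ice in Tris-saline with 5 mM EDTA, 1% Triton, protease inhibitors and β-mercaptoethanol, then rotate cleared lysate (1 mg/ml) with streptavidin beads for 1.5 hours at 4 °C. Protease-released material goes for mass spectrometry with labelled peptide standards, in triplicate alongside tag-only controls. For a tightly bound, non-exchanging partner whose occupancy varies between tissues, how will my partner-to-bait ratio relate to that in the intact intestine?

Your ratio should closely match the partner's occupancy on the bait in the intact intestine, within measurement error, rather than the average across the worm.

Only bait that shared a cell with BirA is biotinylated in life, so streptavidin selects the intestinal pool. The way to lose that selectivity would be for BirA to label bait from other tissues after lysis. That reaction needs magnesium, ATP and biotin, however. Your 5 mM EDTA chelates the magnesium, dilution to 1 mg/ml lowers the worm's ATP and biotin by roughly a hundredfold, and the lysate stays cold. Any activated biotin already bound to BirA would allow only a single turnover, with enzyme and bait both very dilute. Labelling during the 1.5 hours should therefore be negligible.

Because the partner binds tightly and does not exchange, captured bait keeps the partner it had in the intestine. The labelled standards convert peptide signals into molar amounts, and the tag-only controls give the background to subtract. If 40% of intestinal bait carries one partner molecule, expect a ratio near 0.4.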